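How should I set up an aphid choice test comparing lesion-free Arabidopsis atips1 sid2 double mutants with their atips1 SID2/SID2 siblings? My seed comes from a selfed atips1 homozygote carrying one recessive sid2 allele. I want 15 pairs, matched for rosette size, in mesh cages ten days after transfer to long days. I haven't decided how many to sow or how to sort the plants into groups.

Best answer: Both decisions turn on what the heterozygotes look like, and knowing that an allele is usually recessive won't tell you. One gene copy can be ample for one trait but too little for another, especially if that trait appears only above a certain signal strength.

In atips1, sid2 heterozygotes stay free of lesions, probably through such an effect on salicylic acid, though only one allele combination supports this. Sorting by eye would fill two thirds of your "double mutant" group with plants that retain a working SID2 gene. Any effect of losing that gene on aphid choice could be diluted or missed.

Treat sid2 as a dominant suppressor here, and assign groups by PCR. Expect a quarter of the family to be lesioned SID2/SID2, half to be clean heterozygotes and a quarter to be clean double mutants. About 96 plants gives roughly 97.5% confidence of reaching 15 in either wanted class, so raise about 120 to cover both and allow size matching. Sow extra for germination losses, and pair only confirmed homozygotes.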